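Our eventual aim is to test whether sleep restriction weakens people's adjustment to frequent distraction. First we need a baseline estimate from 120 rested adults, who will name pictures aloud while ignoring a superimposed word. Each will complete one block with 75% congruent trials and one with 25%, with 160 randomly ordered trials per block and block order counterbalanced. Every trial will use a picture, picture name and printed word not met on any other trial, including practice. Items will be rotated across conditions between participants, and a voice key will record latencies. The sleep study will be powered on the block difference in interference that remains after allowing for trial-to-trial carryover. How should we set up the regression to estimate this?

Because no picture, name or word recurs, participants cannot learn specific pairings, and repetition priming cannot mimic adjustment. Rotation handles item difficulty. That leaves carryover, since an incongruent trial precedes 75% of trials in one block and 25% in the other.

If interference shrinks by, say, 20 ms after an incongruent trial, that imbalance alone produces a 10 ms block difference. This could be a sizeable share of an effect of a few tens of milliseconds. Entering previous congruency only as a main effect would not remove it, because carryover changes the interference itself. I need its interaction with current congruency.

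Can the model separate the two? Block and previous congruency correlate at about 0.5, which inflates the standard error by only about 15%. The rarest sequence occurs around ten times per block per person, or 1,200 times overall. Assuming trial noise of 150 ms, I expect a standard error near 4 ms before individual differences, which is workable.

Older trials could contribute too, but a long history largely measures the block's proportion, so adjusting for it would absorb the adaptation of interest. Previous latency is itself affected by condition, so I would omit it. Reciprocal or log transformation would change the meaning of the interaction, and voice key differences between initial sounds should balance through rotation.

I would fit a linear mixed model to correct-trial latencies in milliseconds, with current congruency, block type, previous congruency and all their interactions, using centred contrasts. I would include block position and its interaction with congruency, random intercepts for participants and items, and random slopes including the participant congruency-by-block term. Opening trials, voice key failures and trials following errors would be dropped. The congruency-by-block coefficient is the estimate, and I would power on a plausible reduction of it using its variance components. My one check would be adding congruency two trials back and its interaction with current congruency. I am confident this removes immediate carryover, though less sure the remainder reflects sustained control.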